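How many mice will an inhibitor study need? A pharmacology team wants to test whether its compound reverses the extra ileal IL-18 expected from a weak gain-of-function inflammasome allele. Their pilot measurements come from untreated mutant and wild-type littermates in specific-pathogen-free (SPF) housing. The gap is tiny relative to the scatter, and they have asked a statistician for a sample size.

For 80% power at a two-sided 5% level, each arm needs roughly n = 16s²/d² mice, where s is the standard deviation and d is the expected change. If the drug removes a fraction f of the mutant excess E, then n = 16s²/(fE)².

Everything therefore hinges on E. In SPF ileum, resident microbes push IL-18 up in both genotypes, which can obscure E and make n enormous. A drug response there could also reflect suppression of ordinary microbe-induced IL-18. Without microbes, wild-type levels approach zero while the allele's output may continue.

The pilot should therefore be repeated after germ-free rederivation, with matched littermates of both genotypes under germ-free and SPF conditions. Assay whole ileum together, normalize to protein, and confirm extra cleaved IL-18 by blot. Estimate E in each housing, and test E(germ-free) − E(SPF) for masking. If a germ-free excess emerges, run the drug study germ-free using that E and s.

This behavior is not established across alleles, and some may need microbial ligands, so the pilot must keep all four groups.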